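Weeks after an inhibitory receptor subunit is deleted from their hypothalamic neurons, adult mice grow obese and lose their daily feeding rhythm. Altered signalling seems responsible. Yet the neurons, initially just more excitable, can die by then, probably from overexcitation, so the symptoms may reflect missing tissue.

An intervention that is specific early on can become destructive when maintained, while the readout fails to distinguish the two.

**Exercise**

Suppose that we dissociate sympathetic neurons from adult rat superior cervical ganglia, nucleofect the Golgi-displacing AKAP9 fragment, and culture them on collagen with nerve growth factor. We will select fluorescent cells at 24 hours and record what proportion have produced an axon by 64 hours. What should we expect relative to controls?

**Solution**

The fragment, like the deletion, acts continuously until a late measurement. An absent axon, like obesity, could mean either altered cells or dying ones. Expect less initiation, and suspect that deaths will exaggerate the drop.

The grounds are that in adult rat dorsal root ganglion neurons, the fragment works at 24–36 hours but reduces viability too much for long recordings. Fluorescently marked CRISPR knockout is the right tool there, lowering AKAP9 by 48 hours and blocking initiation through 64.

Neither timetable is assured in sympathetic neurons. Pilot both tools, counting survivors through 64 hours and staining knockouts for AKAP9 at 48. Adopt knockout if the protein falls and survival matches a non-targeting control, then score only viable, initially axonless cells.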